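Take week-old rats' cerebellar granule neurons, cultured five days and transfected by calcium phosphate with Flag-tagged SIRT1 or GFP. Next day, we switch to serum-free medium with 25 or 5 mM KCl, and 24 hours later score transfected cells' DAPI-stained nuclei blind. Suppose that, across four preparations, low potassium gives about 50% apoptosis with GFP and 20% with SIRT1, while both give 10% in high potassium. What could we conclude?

To enter your count, a neuron must take up plasmid, survive until the medium change, stay attached and still show its label. Transfection casualties and neurons washed away beforehand never appear, but both constructs face the same treatment, and their matching 10% baselines give no hint that SIRT1 leaves a selected, hardier population.

The later losses matter more. Dying neurons can detach or degrade their marker, and Flag staining need not persist as GFP does, so apoptotic SIRT1 cells could be overlooked. However, turning a true 50% into 20% would require losing three quarters of them, beyond any loss with GFP. That same loss in high potassium would make a true 10% read about 3%. Equal baselines therefore argue against this, and similar numbers of labelled cells per coverslip in high and low potassium would confirm it.

The Flag tag also differs between constructs, but this eight-residue epitope has no established survival activity and would have to prevent most of the induced death. That is implausible.

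You could conclude that SIRT1 overexpression protects these neurons against low-potassium apoptosis at 24 hours. Death attributable to potassium withdrawal falls from about 40 percentage points to 10, roughly a 75% reduction, with no evident change in basal death. This does not yet show that protection is permanent, that endogenous SIRT1 does the same job, or that deacetylase activity is required. A longer time course, knockdown and a catalytically inactive mutant would address those questions respectively.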